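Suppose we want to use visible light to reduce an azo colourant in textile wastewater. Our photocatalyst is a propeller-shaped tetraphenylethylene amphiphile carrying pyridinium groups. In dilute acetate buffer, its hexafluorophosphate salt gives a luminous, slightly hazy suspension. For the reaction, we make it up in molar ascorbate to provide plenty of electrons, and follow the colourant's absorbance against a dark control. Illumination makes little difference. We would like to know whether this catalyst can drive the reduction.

Ask first whether the particles survived the change of medium. A free propeller sheds its energy by twisting, and packing stops that. You may expect more salt to mean more packing, but which anion is present can matter more than how much. Large, charge-diffuse anions pair with cationic headgroups and build the solid. A flood of ascorbate can replace them and dissolve it.

So take the reaction medium itself and add sodium iodide stepwise. Measure fluorescence quantum yield, leaving out the colourant because it absorbs light, and work where the curve flattens. Check for particles in the complete mixture. Dilute acetate may need less than a millimolar, while molar ascorbate may need tens of millimolar. Then repeat the photolysis with and without iodide, keeping dark controls for both. Iodide is even compatible with platinum, should you want hydrogen later.

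Make the particles quickly and leave them unheated. Annealing can sacrifice some ninety percent of the activity, probably partly through lost surface. Those magnitudes come from hydrogen evolution with one dye family, so check them for this reduction.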